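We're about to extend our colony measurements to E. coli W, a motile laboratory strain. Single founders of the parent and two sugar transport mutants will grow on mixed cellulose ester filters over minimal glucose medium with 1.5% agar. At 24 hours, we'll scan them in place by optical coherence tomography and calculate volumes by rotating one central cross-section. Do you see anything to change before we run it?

Most people would ask about deforming the colonies during transfer, which scanning in place avoids.

I'm more interested in your reliance on a hard foundation when the growth happens on a covering. A covering has its own wetness and texture, and can permit travel that the foundation would prevent. Once material moves unevenly, one slice no longer represents the whole.

For you, the covering is the filter, and any travel would be driven by flagella. K-12 on PVDF is known to form variable, asymmetric colonies this way. With strain W on cellulose ester it's a suspicion, but a costly one to ignore. A slice along a colony's long axis would overstate its volume, and a slice across it would understate it, so a small transport defect could be lost in the spread.

Don't take 1.5% agar as proof that cells on a membrane are immobile. Make a ΔfliC derivative of W, leaving its adhesin and matrix genes intact, since losing flagellin is enough for reproducible symmetry in K-12. Grow it alongside the wild type on your own filters, and at 24 hours record outlines and sections at several angles from independent cultures. If movement is distorting the colonies, the deletion's sections should agree more closely. Given that result, construct both mutants in the ΔfliC background and use that parent as your control.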